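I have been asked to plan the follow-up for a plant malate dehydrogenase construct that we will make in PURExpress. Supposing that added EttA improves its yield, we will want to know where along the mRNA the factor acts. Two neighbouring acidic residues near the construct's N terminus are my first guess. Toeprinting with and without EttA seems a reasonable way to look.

Two blank lanes wouldn't rule out my guess. In purified E. coli reactions, aceB's site escapes both buffer and active EttA, yet appears with ATPase-deficient EttA-EQ2. My plant sequence might behave similarly, so I should check.

EQ2 also stops ribosomes at initiation, which means I need a thiostrepton start marker and a second template with both acidic residues swapped for Asn or Gln.

I'll test both templates with buffer, 5 µM EttA and 5 µM EQ2, and attribute a band to the pair only if the swap erases it.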